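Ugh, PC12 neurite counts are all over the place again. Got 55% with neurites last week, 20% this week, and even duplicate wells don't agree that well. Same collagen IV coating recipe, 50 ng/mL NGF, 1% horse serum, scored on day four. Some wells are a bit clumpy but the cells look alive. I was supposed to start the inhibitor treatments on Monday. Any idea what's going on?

My bet is clumping and uneven density, since even duplicates disagree. Triturate thoroughly, pass through a 40 µm strainer, and seed about 10,000 cells/cm², remixing between wells. Score isolated cells blind, counting neurites longer than two cell diameters.

Next is patchy collagen, which also causes clumps. Coat freshly, ideally over poly-D-lysine. Weak NGF could explain the weekly drop, so use a fresh aliquot with carrier BSA and replenish every 48 hours.

Set up triplicates now, comparing old and fresh coating with old and fresh NGF, using strained cells throughout. Tighter replicates everywhere implicate seeding, and any improvement with a fresh reagent identifies that culprit. If everything stays low, thaw an earlier passage.

Start Monday only if replicates agree within about ten percentage points. Otherwise, wait a week.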